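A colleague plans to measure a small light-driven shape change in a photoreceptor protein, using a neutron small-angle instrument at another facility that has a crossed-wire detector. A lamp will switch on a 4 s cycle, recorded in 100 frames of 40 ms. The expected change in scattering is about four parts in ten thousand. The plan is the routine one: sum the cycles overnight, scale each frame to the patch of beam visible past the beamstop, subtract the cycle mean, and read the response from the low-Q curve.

The plan needs a detector check first. On D22, with 50 ms frames in a 10 s polarization cycle, the detector system modulates leaked beam by nearly one part in a thousand. The modulation is locked to the framing, so it survives summation and mean subtraction, and it probably spreads along the wires into low Q. That does not establish the same behaviour on this instrument, but an effect of that size would exceed the protein's response.

1. Minimize leakage, and take the scaling to the beam patch out of the plan. Any modulation in the patch would enter all the data. It could serve as a monitor only if its variation agreed with the expected transmission change.

2. Measure a strong static scatterer, such as water, with the intended cycle, frames and beamstop. Count long enough to resolve four parts in ten thousand.

3. Subtract the cycle mean from each frame k to obtain Z. Calculate C = (2/100)ΣZ cos(2πk/100) and S = (2/100)ΣZ sin(2πk/100), for bright pixels and for radial averages. If modulation is negligible in both, the detector needs no correction and the remaining steps can be skipped.

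4. Otherwise, locate it by mapping the phase, atan2(S,C), across bright pixels. On D22 the phase steps regularly between rows. Also compare radial averages from strips that cross the patch and strips that avoid it.

5. Measure matched buffer with the same lamp cycle, trigger, frames, geometry and beamstop, to comparable statistics. Check that it reproduces the patch's modulation. Dilute protein could serve instead, but would remove some signal.

6. Put protein and buffer on a common scale, calculate C and S for each, and subtract the buffer's values at every Q. This assumes that the detector stays stable. On D22 it is a workable correction, although it has not been shown to outperform fitting a time-varying background.

My recommendation is to run the water first and hold time in reserve for the cycled buffer.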